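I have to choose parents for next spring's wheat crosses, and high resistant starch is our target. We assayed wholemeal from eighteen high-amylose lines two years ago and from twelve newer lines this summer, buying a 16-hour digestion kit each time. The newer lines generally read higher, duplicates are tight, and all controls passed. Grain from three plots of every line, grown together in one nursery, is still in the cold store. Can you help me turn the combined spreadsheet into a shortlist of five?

Reassay the stored grain of all thirty lines with one pancreatic α-amylase lot, then confirm the leaders with a second lot before choosing parents. Changing that enzyme lot alone can double a wheat wholemeal reading, even at the same labelled activity, while kit controls hardly change. Your newer lines may owe their advantage to this summer's bottle.

1. Look up the lot number of the α-amylase itself for both sets. If either is unknown, treat the sets as not directly comparable.
2. Reserve enough of one lot for the whole panel, and obtain a different lot for confirmation.
3. Mill grain from all three plots per line identically and determine moisture. Mix older and newer lines within runs, and express results per dry weight.
4. Put stored aliquots of a normal and a high-amylose wholemeal in every run, alongside the kit controls.
5. Test every plausible parent with both lots over several runs, keeping the other reagents the same. Flours shift by different amounts, so a clear lead with one lot can nearly vanish with another.
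6. For each flour, calculate ln(second-lot result/first-lot result) per run. Exponentiate the mean and its confidence limits to obtain its lot factor. A shared correction is justified only if those factors agree, and it applies only to the lots tested.
7. Favour lines that do well with both lots. Where the lots disagree, list both results and let yield or quality decide between those candidates.

If an important line behaves very differently between lots, test its purified starch with both. Matching starch values would point to the flour matrix, but should not replace the wholemeal values in your selection.

The evidence for this effect is narrow, and it does not tell us how often lots differ or which is accurate. The paired runs will show whether your shortlist holds for the two you have.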